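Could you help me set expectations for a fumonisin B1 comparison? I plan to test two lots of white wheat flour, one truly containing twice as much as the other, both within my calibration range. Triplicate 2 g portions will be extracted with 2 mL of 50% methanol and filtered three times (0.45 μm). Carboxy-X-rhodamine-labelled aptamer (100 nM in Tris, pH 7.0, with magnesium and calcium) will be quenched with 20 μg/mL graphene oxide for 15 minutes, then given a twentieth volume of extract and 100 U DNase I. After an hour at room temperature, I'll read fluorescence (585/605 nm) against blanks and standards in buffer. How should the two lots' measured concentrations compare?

Graphene oxide adsorbs the single-stranded aptamer, quenching its dye and largely shielding it from DNase I. Fumonisin B1 draws some aptamer off the surface, where the nuclease cuts it, leaving the dye on a fragment too short to bind back well. The toxin is released to repeat the cycle. After a fixed hour, fluorescence above the blank therefore rises with toxin concentration, and your standards convert that rise into an amount.

Since those standards are in buffer, it is natural to ask whether the extract will behave differently. Adding a twentieth volume dilutes it about 21-fold and leaves roughly 2.4% methanol, which should have little effect on the aptamer, enzyme or dye. Flour pigments contribute little at 585/605 nm, and your buffer supplies the magnesium and calcium that the nuclease needs.

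Extraction with only 1 mL per gram, followed by three filtrations, may well lose some toxin, and dissolved flour components may alter the response somewhat. However, both lots are white wheat flour treated identically, so they should be affected by about the same fraction. If you recovered 70% from each, for example, true levels of 100 and 200 would read as 70 and 140, and the ratio would be intact. To distort it, the lots would have to extract very differently, or the flour would have to add a fixed signal that was sizeable beside that of the lower lot. Such an offset would narrow the ratio without reversing the order, and would matter most at the very bottom of the curve.

Expect the more contaminated lot to measure about twice as high as the other, within the scatter of your triplicates. Take the ratio from the calculated concentrations, since raw fluorescence includes the blank and will less than double. Multiplying ng/mL in the assay by 21 gives ng/g of flour, uncorrected for recovery.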